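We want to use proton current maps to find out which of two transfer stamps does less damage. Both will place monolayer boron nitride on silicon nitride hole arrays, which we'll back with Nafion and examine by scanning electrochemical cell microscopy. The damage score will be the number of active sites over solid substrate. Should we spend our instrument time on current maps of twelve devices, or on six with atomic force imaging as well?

Your score treats signal in a supposedly blocked place as proof that something has broken. But when the top layer is itself permeable, it only has to arch away from its support to open a side route to the nearest outlet. A count of active sites can then reflect shape as well as damage.

Your stamps may well leave different numbers of wrinkles, and coating adds more. A gentle stamp that wrinkles the flake could earn the worse score. Doubling the number of devices would only make you more confident in that ranking.

I'd take the six with imaging. Intact monolayer boron nitride on intact substrate can show proton current along wrinkles that connect to a polymer-backed hole, probably because the channel beneath contains water. There is too little evidence to say how often, so you can't apply a standard correction.

Collect height and adhesion maps once the Nafion is on, and make them wide enough to include holes bordering each current map. Lay the current over them and follow every active site on the substrate. Those on a ridge leading to any hole should be tallied separately as likely channel transport. Investigate the unconnected ones as possible leaks, but compare the stamps on tears in the images and abnormally large currents over the holes, since a tear on flat, intact nitride should give no current.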